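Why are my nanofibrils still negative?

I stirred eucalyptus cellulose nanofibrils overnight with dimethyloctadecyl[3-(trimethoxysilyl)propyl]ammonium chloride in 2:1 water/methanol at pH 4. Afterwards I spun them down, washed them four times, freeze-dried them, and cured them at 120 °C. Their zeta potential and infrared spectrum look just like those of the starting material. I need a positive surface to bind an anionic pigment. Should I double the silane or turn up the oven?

Best answer: Change the pH first. At pH 4 this silane probably condenses so slowly that your washes remove it, leaving nothing to cure. Even a large excess can disappear this way.

Stir the silane in water at pH 8 for two hours, add your fibrils in methanol, readjust to pH 8, and stir for 24 hours at room temperature. Then wash, freeze-dry, and cure as before. Confirm that an ethanol-washed portion has a positive zeta potential. Expect some aggregates, presumably self-condensed silane, and look for them by electron microscopy.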